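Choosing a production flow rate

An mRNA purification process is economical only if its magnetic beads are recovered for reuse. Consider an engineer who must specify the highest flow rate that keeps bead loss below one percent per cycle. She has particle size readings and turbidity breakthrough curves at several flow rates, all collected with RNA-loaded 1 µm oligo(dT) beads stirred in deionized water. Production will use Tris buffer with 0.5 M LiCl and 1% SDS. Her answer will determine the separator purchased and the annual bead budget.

Repeat the measurements in the production buffer, and design for capturing single beads. Although salt screening suggests otherwise, loaded beads remain close to 1.1 µm in high-salt SDS buffer, whereas a few minutes in well-stirred water can yield agglomerates of about 3–6 µm, depending on concentration. Agglomerates are captured more readily and give less turbidity per unit mass. The existing curves may therefore support a flow rate that loses too many beads in production.

Before each run, probe-sonicate the feed, using one minute at about 50 kW/m³ for 0.4 L. Calibrate with P/V = ρ·cp·ΔT/Δt, the product of water's density, specific heat capacity and warming rate, and verify binding capacity afterward. Starting with the highest bead concentration, size the stirred feed immediately and at five-minute intervals throughout separation, with microscopy as confirmation. If it drifts, sonicate again or model the measured distribution. Select the fastest flow that meets the loss limit with single beads.

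These sizes may not transfer to other beads or real lysates, so measure those directly, along with the wash and elution stages.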